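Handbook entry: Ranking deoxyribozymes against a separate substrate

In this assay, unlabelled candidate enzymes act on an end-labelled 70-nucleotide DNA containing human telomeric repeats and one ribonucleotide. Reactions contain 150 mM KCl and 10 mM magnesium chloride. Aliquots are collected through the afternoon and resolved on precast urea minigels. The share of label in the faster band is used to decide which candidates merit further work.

Adding aliquots directly to loading dye can inflate this measurement. Salt lets intact guanine-rich strands fold even in urea, and they may migrate with the product.

1. Quench with a twofold excess of EDTA over magnesium. This stops the reaction and protects the RNA linkage during heating.
2. Ethanol-precipitate and wash with 70% ethanol, because EDTA leaves potassium free to support folding.
3. Redissolve in 7 M urea with EDTA and no added salt. Sodium, lithium and ammonium also support folding.
4. Prepare the gel first, heat samples at 90 °C for five minutes, and load immediately. Take most care here, since folds can return within minutes of cooling and may survive a warm gel.
5. Run substrate alone in reaction buffer, because a fast band there cannot be credited to a candidate.
6. Confirm promising candidates with a substrate labelled differently at each end. Cleavage separates the labels, whereas folding keeps them together.

Evidence for this artifact is limited. Check your substrate by eluting its fast band, heating without salt and rerunning at once. Intact strands return to full length.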